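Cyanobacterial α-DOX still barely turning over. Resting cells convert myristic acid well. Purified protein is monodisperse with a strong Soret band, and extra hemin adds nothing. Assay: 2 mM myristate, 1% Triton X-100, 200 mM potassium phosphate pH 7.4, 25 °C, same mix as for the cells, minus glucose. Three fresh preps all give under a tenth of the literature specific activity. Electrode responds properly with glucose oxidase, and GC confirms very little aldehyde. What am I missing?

My best bet is the 200 mM phosphate. Purified cyanobacterial α-dioxygenases can lose much of their activity in phosphate buffer. Resting cells probably get away with it because they keep their internal phosphate far lower.

Assay the same prep in 100 mM Tris-HCl at pH 7.4, keeping the myristate and Triton unchanged. Start with enzyme, take the earliest linear slope, and run your present mix alongside. A large rise in Tris points to the buffer. Confirm by adding phosphate back at the same pH, against a KCl control of matching ionic strength. Avoid PIPES, HEPES and MOPS as substitutes, since they can also inhibit α-dioxygenases.

If that doesn't restore activity, I'd check these in order:

- The enzyme may lack peroxide for activation. The heme must be oxidized to generate the catalytic tyrosyl radical, and respiring cells can supply the oxidant. Add 5 to 20 µM hydrogen peroxide or a few micromolar fatty acid hydroperoxide during a run and look for immediate acceleration against an enzyme-free blank. Remove any DTT or other reductant, and keep catalase out.
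- Calcium may have been lost, as plant α-dioxygenases have a structural calcium site. Compare rates in Tris with and without preincubating the enzyme with 0.5 mM calcium chloride. Dilute well into the assay, because calcium precipitates myristate.
- Imidazole may be carrying over, if you use a His tag. It can bind the heme while leaving a strong, usually red-shifted, Soret band. Desalt an aliquot and repeat.
- The detergent level may need tuning, although 1% Triton usually helps these enzymes. Try 100 to 200 µM myristate, added from ethanol or DMSO (1% final solvent), with 0, 0.01, 0.03, 0.1 and 1% Triton. Then titrate the myristate again at the best level, since 2 mM won't stay dissolved at low detergent.

If you are still stuck, assay cells, whole lysate, cleared lysate and pure protein at matched enzyme amounts in the best mix. Loss on lysis points to the assay environment, whereas loss on purification suggests something was removed, which you can test by adding back empty-vector lysate. For the final comparison, match the buffer, substrate, detergent, temperature and unit definition behind your literature value exactly.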